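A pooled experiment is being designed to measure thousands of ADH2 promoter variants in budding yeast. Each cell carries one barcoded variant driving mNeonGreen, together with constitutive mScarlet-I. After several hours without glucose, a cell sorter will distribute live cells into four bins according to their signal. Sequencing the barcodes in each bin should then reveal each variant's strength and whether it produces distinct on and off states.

Barcode counts inherit whatever determines the bin, so start with the light from one cell. Write its signal as S = k × A × E × f, where k is a detection constant, A is promoter activity, E is general expression capacity, and f ≈ 1 / (1 + 10^(pKa − pH)).

Sorting on green/red removes E but leaves A multiplied by f_green/f_red. Commonly quoted pKa values imply that this multiplier is constant. With the values reported in yeast, about 5.4 for mNeonGreen and 4.0 for mScarlet-I, it drops from nearly 1 at pH 7 to roughly 0.3 at pH 5.

Glucose withdrawal strongly acidifies only part of a population. A uniformly active variant can therefore land in separate bins and look like a switch. No shared correction factor reunites those cells, and reversing the colors only inverts the multiplier.

For a red reporter, f stays near 1, leaving S approximately proportional to A × E. Forward-scatter height (FSC-H) offers a rough estimate of E without a second fluorophore. The sorting variable should thus be red/FSC-H, which leads to this procedure:

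1. Build the library with mScarlet-I as the output, and verify the parent promoter's response to a known stimulus.
2. Gate away doublets and budded cells, then draw bins along lines of constant red height/FSC-H.
3. Starve constitutive controls of each color identically. Require red to correlate with FSC-H and red/FSC-H to be unimodal. A split in the green control shows that two peaks need no switching promoter.
4. Add pHluorin2 to representative red strains, with no spectrally overlapping mNeonGreen. Low violet-excited/blue-excited green emission marks acidic cells.
5. At around four and eight hours, fit two Gaussian components to that pH signal and compare red/FSC-H between them. Interpret only differences that remain, allowing for unequal growth.

The size of the quenching effect is calculated from published constants, so use these controls to check it before sorting the library.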